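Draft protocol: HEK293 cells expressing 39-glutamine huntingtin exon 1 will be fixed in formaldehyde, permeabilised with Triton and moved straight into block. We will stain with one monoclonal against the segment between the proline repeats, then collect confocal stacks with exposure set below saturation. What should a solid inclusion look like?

Comments: Clipped highlights are the usual worry with inclusions, but your exposure setting covers that.

I would look instead at using a single binding site to map a packed assembly. Wherever that site is covered or altered, abundant material looks scarce. Amyloid-beta fibrils grown with an amphipol polymer, for instance, barely light up their reporter dye, possibly because polymer covers the grooves it binds.

Your monoclonal is as dependent on access as that dye. Its epitope is known to show up in diffuse protein and at rims, so expect rings, which could be mistaken for hollow or impenetrable bodies. Another clone against the same proline-rich domain can fill those very inclusions. This suggests that rim and core offer different epitopes, although the molecular cause is unknown. Amend the protocol as follows.

1. Add an antibody against the pure proline repeats, from a different host, trying several clones.
2. Continue without epitope retrieval, and stain untransfected cells alongside.
3. Draw line profiles through inclusion centres in both channels.
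4. Count inclusions seen in either channel, scoring each as ringed, filled or unlabelled for each antibody.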